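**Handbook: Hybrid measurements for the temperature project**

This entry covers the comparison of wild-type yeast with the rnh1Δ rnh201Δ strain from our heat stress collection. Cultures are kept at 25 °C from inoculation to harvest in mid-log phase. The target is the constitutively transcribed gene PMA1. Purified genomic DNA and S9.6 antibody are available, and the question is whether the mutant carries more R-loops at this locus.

1. Check how the target is expressed. Genes induced within minutes can lose their hybrids before detection, probably during extraction, and call for crosslinked RNase H1 ChIP. PMA1 is transcribed steadily here, so ordinary S9.6 immunoprecipitation (DRIP) is appropriate.
2. Digest the DNA with restriction enzymes to separate the locus from its neighbors.
3. Treat half with RNase H, because true hybrid signal should disappear.
4. Reserve input for normalization, then immunoprecipitate both halves with S9.6.
5. Compare the strains' percent input by qPCR, using independent cultures to gauge variation.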